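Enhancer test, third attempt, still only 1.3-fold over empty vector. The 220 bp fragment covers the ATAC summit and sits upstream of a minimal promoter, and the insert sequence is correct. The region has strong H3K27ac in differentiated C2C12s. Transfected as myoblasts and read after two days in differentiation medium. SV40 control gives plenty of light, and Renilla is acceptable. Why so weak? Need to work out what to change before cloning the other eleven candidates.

My best bet is that 220 bp is too short. The ATAC summit can miss partner sites, so try 500 to 1,000 bp covering the whole peak and conserved flanks.

Next comes timing, since two days may leave the transfected cells poorly differentiated. Switch at near confluence and read on days two and four. SV40 can't report differentiation, so include the muscle creatine kinase enhancer on your minimal promoter.

Compare both lengths with that control in one experiment. If the control is weak too, check myotube formation, then try the candidate's own promoter. If only your fragments fail, the region may need chromatin, so use a lentiviral reporter or CRISPRi.

Many H3K27ac regions score negative in reporters, so once the control works, clone the other eleven at the longer length.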